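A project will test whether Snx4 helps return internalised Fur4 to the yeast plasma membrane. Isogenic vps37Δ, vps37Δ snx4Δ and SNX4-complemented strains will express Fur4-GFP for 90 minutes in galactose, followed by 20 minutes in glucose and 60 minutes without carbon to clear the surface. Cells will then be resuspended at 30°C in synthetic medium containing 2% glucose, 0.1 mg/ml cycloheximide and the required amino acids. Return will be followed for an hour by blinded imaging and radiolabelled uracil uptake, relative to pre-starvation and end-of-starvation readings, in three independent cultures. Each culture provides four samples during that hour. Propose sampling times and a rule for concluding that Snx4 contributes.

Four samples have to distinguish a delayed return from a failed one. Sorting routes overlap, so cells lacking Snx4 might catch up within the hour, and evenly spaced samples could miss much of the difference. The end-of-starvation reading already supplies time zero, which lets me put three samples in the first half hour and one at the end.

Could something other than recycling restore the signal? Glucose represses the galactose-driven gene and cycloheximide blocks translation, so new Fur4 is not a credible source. Could either safeguard also stop the return I want to measure? Cycloheximide halts all cytosolic translation and can alter permease traffic, and giving it to every strain is no help if it leaves no recovery to compare. That is grounds for doubt, but I can't predict the outcome from it. The empirical answer, on thin evidence and with no known mechanism, is that 0.1 mg/ml can keep internalised Fur4 inside vps37Δ cells that otherwise recycle it within an hour.

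I would refeed without cycloheximide, leaving glucose repression to limit synthesis, and sample at 5, 15, 30 and 60 minutes. One extra parental culture, split with and without the drug and read at an hour, would show whether the block occurs here. For each main culture, I would express uptake regained as a fraction of uptake lost during starvation and calculate the area under that curve. Snx4 contributes if the double mutant falls below both the parent and the complemented strain, with 95% intervals on both differences excluding zero, and the images show the same deficit and rescue.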